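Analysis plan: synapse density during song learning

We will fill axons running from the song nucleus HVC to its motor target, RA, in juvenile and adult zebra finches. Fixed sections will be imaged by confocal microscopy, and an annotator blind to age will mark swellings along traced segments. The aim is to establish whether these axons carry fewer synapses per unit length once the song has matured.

The primary measurement will be N/L, the number of swellings divided by axon length. In mammalian axons, such counts can include swellings without synapses and leave out synapses on the shaft, and no size limit cleanly sorts them. Laboratories differ on how large the mismatch is, so we will check its importance in finches and import no correction.

We will model presynaptic density as p × N / (s × L), with p the probability that a marked swelling is synaptic and s the probability that a presynaptic site gets marked. Both will be swept from 0.2 to 1, independently at each age. An age effect that survives will be reported as raw density with these bounds.

Otherwise, we will relocate imaged segments in volume electron microscopy, aiming for several birds per age. Inspecting marked swellings will supply p, and inspecting the whole segment will supply s. Corrected densities will carry the uncertainty of both. Should that imaging be unavailable, we will report swelling density and state which values of p and s would erase the age effect.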